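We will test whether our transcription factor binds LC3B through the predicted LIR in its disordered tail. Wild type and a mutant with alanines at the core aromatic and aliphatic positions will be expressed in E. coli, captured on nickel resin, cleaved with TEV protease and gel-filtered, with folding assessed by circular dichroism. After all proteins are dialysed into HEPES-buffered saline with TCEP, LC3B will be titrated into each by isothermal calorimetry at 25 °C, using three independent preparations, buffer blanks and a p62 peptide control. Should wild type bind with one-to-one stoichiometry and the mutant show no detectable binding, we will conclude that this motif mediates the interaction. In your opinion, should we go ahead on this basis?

The first question is whether calorimetry can see an interaction of the likely strength. LIR motifs typically bind LC3B with dissociation constants of roughly one to a few tens of micromolar. With about 50 micromolar transcription factor in the cell and ten to twenty times that concentration of LC3B in the syringe, much of that range gives a usable curve. A small cell would need roughly a milligram of a 50 kilodalton protein per run, which is realistic from E. coli. Much weaker binding, perhaps because phosphorylation is missing, would leave stoichiometry undefined, but that would fail your criterion without producing a false claim.

A silent mutant could mislead if the substitutions unfolded or aggregated the protein. Two alanines in a disordered tail are unlikely to do so, and gel filtration and circular dichroism cover gross damage. The mutant could also bind without releasing heat, but removing both pocket-filling side chains is far more likely to weaken binding than to cancel its enthalpy while preserving affinity. A roughly hundredfold loss would put binding near or beyond the detection limit, as your reading assumes.

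Spurious heat is also well controlled. Shared dialysis limits buffer mismatch, blanks account for LC3B dilution, and TCEP limits disulfide formation with little baseline disturbance. Tag cleavage removes a possible source of metal-mediated association, while the p62 peptide shows that the LC3B is competent and checks its active concentration.

I would go ahead as planned. If wild type binds one-to-one and the mutant shows nothing under the same conditions, I would be confident that the motif mediates binding between these purified proteins, with little risk that an artefact explains the difference.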